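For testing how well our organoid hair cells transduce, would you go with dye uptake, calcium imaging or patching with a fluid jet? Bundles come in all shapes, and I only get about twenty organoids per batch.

I'd patch with a fluid jet, using dye uptake on a few organoids to decide whether the batch is ready. Only patching directly measures how well a cell transduces, and a jet accommodates irregular bundles better than a probe does.

For a batch of twenty, I'd do this:

1. Screen three or four. Cut them open to expose the bundles, which usually face a lumen, apply 3 to 5 µM FM1-43 for 10 to 30 seconds, and wash. Longer exposure adds endocytic uptake. Treat some pieces with 100 µM benzamil before and during the dye as a negative control.

2. Patch from about twelve undyed organoids, since FM1-43 blocks the channel. Open them one at a time and secure them under a harp, avoiding proteases and calcium chelators to preserve tip links. Use a cesium internal and 1.3 mM external calcium, holding near -80 mV.

3. Place a roughly 10 µm jet tip 5 to 10 µm from the bundle and increase a 50 Hz sine until the current plateaus. Align it with each bundle's staircase, because an off-axis jet makes a good cell look poor.

4. Report the fraction responding, maximum current and resting open probability, aiming for 10 to 15 cells per condition across at least three batches. Confirm block in a few with 0.2 to 1 mM dihydrostreptomycin.

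5. Fix the remainder for phalloidin and myosin VIIa staining.

Photograph every bundle before recording so you can relate current to shape, and watch that it actually moves. Short or thick bundles may barely deflect in the jet, so try a stiff probe before calling them weak transducers.

Dye alone is the better choice if you only need the proportion of cells with open channels, are comparing many culture conditions, or have nobody who patches routinely. I'd choose calcium imaging only if you already have a hair cell GCaMP line and want to map responders, since voltage-gated calcium entry also contributes to the signal.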